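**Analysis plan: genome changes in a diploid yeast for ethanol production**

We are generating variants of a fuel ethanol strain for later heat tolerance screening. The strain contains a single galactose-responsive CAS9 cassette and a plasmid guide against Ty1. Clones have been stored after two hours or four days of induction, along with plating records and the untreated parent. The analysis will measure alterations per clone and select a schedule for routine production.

Cells that outlast continuous cutting at repeats have usually lost CAS9, yet still carry rearrangements. The breaks probably cause that loss, which then halts further change. We therefore expect about three alterations per clone, apart from aneuploidy, under both schedules, with survival roughly a thousandfold lower after four days. Support for these values is limited to one guide and background, so an initial sequencing batch will test them here.

Clones will be cleared of the guide plasmid and genotyped for CAS9. Absence of the cassette will not be grounds for exclusion, since treating it as failed induction would discard most of the altered four-day clones. The selected event that removed it will be reported separately.

We will count loss of heterozygosity and structural changes, merging each paired terminal deletion and duplication into one candidate for confirmation by long reads. Yield will equal events divided by clones. We will not convert the four-day yield into a rate, because the duration of cutting is unknown. Unless longer induction gives a clear gain, production will use two hours followed by glucose.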